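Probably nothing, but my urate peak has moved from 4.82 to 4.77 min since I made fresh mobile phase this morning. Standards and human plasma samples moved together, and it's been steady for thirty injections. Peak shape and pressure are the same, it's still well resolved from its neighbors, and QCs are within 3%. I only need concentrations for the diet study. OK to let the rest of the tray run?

Yes, let the tray run. A shift of 0.05 min is about 1%, which is normal with fresh mobile phase and usually reflects a tiny difference in pH or composition. Standards and samples moved together, resolution held and your QCs pass, so the concentrations should be sound.

Note the new batch and retention time in the run log, and accept the run on the closing QCs as usual.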